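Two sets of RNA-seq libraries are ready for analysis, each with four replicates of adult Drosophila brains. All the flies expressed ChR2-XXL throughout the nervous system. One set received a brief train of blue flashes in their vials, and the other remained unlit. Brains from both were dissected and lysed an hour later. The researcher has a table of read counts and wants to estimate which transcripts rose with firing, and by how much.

Most people would compare stimulated and control counts at the one-hour harvest, and here that is correct.

Counts reflect the mRNA accumulated by lysis, so the comparison works only if induction has had time to develop. An hour falls short when dissected brains are stimulated with high KCl, which needs about 90 minutes to move beyond a weak, stress-heavy response. These flies were stimulated optogenetically while alive, so an hour is enough.

For a given gene, the expected count in library j is s(j) × q, where s(j) is the library's size factor and q is relative abundance. Dividing each count by s(j) therefore estimates q. Firing multiplies abundance by a factor F, which gives F = mean normalized stimulated count / mean normalized control count.

Biological replicates vary more than read sampling alone predicts, so estimate log2(F) by fitting the raw counts with a negative binomial model, as DESeq2 does, and control the false discovery rate. Check that hr38 and sr rose, then report the list as the 60-minute response to this stimulus.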